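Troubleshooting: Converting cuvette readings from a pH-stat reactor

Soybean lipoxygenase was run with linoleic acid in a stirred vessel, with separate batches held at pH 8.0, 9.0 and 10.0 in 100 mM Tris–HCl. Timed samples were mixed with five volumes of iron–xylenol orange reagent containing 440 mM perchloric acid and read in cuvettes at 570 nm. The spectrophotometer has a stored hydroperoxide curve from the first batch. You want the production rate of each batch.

The usual shortcut is to apply the stored curve throughout, but this assay's color yield depends on the sample's buffer and pH, despite the excess acid. Equal hydroperoxide concentrations can read about twice as high in Tris at pH 10 as at pH 8.

Make a blank and standards in each batch's own buffer, and fit three separate linear slopes. Subtract the matching no-enzyme control from each reading, divide by that batch's slope, and then calculate rates. Evidence for the size of the effect is limited, so measure it instead of simply halving the pH 10 result.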